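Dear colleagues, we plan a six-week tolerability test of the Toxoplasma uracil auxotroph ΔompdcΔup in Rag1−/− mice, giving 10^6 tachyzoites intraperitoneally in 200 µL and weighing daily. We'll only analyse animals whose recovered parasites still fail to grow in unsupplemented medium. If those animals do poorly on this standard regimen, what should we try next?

Reversion is the usual suspect, but your reculture criterion makes it an unlikely explanation in those animals.

We'd question the assumption that a defect is equally disabling everywhere. Mutations often leave a narrow way round, which some hosts open wider. The protein GDF15, mutated to resist cleavage, still gets processed in one intestinal cell line, perhaps at a second site.

Your parasite's way round is probably scavenged tissue uracil, with no adaptive immunity to contain the progeny. This dose grows about tenfold by day 12 and is lethal on days 14–21, which you might misread as toxicity from non-dividing parasites.

Since an unreverted auxotroph can multiply in mice, your next experiment, ideally before any injections, is to find its rescue threshold. Send us your stock, and we'll run it beside cps1-1, which reportedly spares Rag1−/− mice. We'll test zero and 0.25–512 µM uracil, counting parasites in 50 vacuoles per culture at 32 hours. If yours starts near the expected 1 µM, against about 32 µM, change to cps1-1 and begin with a small pilot, using humane endpoints and burden counts through day 12.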